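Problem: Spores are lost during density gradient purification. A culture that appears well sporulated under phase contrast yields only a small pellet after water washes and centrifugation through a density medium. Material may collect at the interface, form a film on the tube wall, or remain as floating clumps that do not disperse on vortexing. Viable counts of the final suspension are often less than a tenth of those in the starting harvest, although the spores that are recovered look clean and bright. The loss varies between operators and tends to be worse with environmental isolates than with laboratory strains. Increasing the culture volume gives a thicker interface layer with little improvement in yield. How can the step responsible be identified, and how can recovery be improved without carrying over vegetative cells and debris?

The likeliest cause is hydrophobic spores clumping, trapping air and debris, and sticking to plastic. To locate the loss, keep every wash, interface, pellet and a detergent rinse of the tube. Examine each under phase and plate after heating (80°C, 10 minutes), remembering that clumps undercount.

For films or clumps, add 0.01 to 0.1% Tween 80 throughout, use low-binding tubes, and bath sonicate briefly. If spores remain inside mother cells, allow longer for lysis or use lysozyme, after checking that the isolate tolerates it.

Single bright spores at the interface suggest overloading or too dense a cushion. Load less in 20% Nycodenz, and compare 45% with the usual 50% cushion, checking the pellet for carryover.

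If recovery stays poor, replace the gradient with repeated cold water washes over a week.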